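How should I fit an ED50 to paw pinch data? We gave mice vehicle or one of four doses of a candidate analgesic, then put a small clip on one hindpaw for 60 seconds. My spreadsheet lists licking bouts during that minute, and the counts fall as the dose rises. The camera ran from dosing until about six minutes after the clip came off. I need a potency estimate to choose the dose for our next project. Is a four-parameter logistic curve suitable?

First establish that the decline means analgesia. Mice responding more intensely shake the clipped paw and may lick it less, so your curve could describe increasing pain.

Return to the videos and mark the start and end of every shaking and licking episode during baseline, the clip minute, and five minutes after removal. Check that controls settle within that window and that dosing alone causes neither behavior. Report seconds and bouts, then plot three outcomes against dose: shaking time with the clip on, licking with it on, and licking afterward.

More shaking with persistent licking afterward indicates a heightened response, and an analgesic ED50 would be meaningless. If responding falls, no jumping or other pain behavior replaces it, and movement is intact, fit your logistic curve, provided the doses span the response range.

For a single response variable, you can use (shaking seconds + licking seconds) / observed seconds during the clip, counting overlap once. This summary is unvalidated, so show both components. Displacement itself rests on limited evidence; look for it by plotting shaking against licking for each mouse.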